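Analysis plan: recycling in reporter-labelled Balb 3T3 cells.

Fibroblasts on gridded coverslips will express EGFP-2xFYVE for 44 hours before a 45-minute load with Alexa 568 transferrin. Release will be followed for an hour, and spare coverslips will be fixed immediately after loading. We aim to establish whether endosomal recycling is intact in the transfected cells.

The primary outcome will be Rab11a position. The probe sequesters PI3P and can eliminate the pericentriolar compartment, resembling Vps34 inhibition, while release remains normal.

We will stain the spare coverslips for Rab11a and γ-tubulin and acquire confocal stacks. Background-corrected juxtanuclear, subnuclear and peripheral Rab11a will each be divided by the cell total and compared with untransfected, EGFP-only and double C215S controls. Fractions will be plotted against probe intensity, because low expressers cannot be presumed unaffected. Probe-specific loss of the cluster will count as disruption whatever the release curve shows.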